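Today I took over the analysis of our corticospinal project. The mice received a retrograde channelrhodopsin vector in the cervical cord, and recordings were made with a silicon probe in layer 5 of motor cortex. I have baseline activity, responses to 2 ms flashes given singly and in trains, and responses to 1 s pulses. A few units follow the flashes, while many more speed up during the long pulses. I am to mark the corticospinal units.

Should the larger group count? Retrograde labelling can give weak expression, and a small photocurrent takes longer to bring a cell to threshold. In the locus coeruleus, with opsin restricted to noradrenergic cells, I would accept a consistent rise during long pulses, because those cells seem to inhibit the neurons around them. Even there, reports conflict, and I would want to check the assumption with collision tests.

My probe, though, was in motor cortex. Corticospinal neurons release glutamate and excite other cortical cells, so a second of stimulation can recruit neurons that have no opsin. This is exactly the error that the usual timing rules were designed to prevent, and I will apply them.

1. I will check isolation and refractory periods, and inspect the raw traces for electrical artefacts at light onset and offset.
2. I will align spikes to the 2 ms flashes and calculate each unit's first-spike latency, jitter and response probability.
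3. I will compare those responses with equivalent windows of baseline, so that a fast-firing cell cannot pass by chance.
4. I will settle the cutoffs on a pilot session and then freeze them. I will start with latency under about 5 ms, jitter under about 1 ms and spikes after most flashes, including those late in a train.
5. I will require evoked waveforms to match spontaneous ones, since synchronous firing can confuse the sorter.
6. I will mark only units that meet every criterion. A rise during the long pulse alone will not qualify.
7. I will confirm from the sections that the probe passed through labelled layer 5 cells.

My summary will say that the unmarked group probably contains some corticospinal neurons, because labelling is incomplete and weak cells can fail these tests. If a conclusion hinges on particular cells, I will request antidromic collision testing from the cord in future sessions.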